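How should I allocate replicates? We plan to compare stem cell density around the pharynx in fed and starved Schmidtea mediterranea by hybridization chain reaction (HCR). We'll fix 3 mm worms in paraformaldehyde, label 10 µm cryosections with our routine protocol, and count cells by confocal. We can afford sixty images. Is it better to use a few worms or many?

Best answer: Many, provided the counts are sound. You're counting buried cells with reagents applied from outside, and whatever a reagent can't reach gets undercounted. Coarse cellulose likewise yields too little glucose on hydrolysis, probably because acid enters its packed grains slowly.

That requires material in the way. Intact planarians have plenty, which is probably why their deep cells label poorly. For them, 30 minutes in DEEP-Clear S1 at 37°C after bleaching improves both depth and brightness, whereas proteinase K mainly improves depth.

But your sections are about one cell thick, so the knife has already exposed the interior. Keep your routine labeling. Use ten worms per group and three matched sections per worm, average within each animal, and treat animals as the replicates.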